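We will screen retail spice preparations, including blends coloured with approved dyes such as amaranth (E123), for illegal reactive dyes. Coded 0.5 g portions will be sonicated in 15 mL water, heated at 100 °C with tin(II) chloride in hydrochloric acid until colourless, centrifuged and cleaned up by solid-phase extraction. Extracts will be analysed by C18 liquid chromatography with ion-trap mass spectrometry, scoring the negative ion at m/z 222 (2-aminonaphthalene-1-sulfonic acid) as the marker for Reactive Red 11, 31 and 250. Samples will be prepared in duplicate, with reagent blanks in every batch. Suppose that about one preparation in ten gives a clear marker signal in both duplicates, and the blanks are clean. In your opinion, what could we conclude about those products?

The method detects a fragment of a dye, so its value depends on which other dyes give a matching fragment. Tin(II) chloride in hot acid cleaves azo bonds generally, including those of approved colours. Amaranth is made from naphthionic acid (4-aminonaphthalene-1-sulfonic acid), and reduction releases that compound again. It is a positional isomer of your marker, with the same formula and the same negative ion at m/z 222. Ponceau 4R and carmoisine release it too.

Could there be enough to matter? A dye added to colour a blend would be present at roughly tens to hundreds of milligrams per kilogram, so a 0.5 g portion would yield micrograms of naphthionic acid, which is readily detectable. Such similar isomers will probably both survive the clean-up. The C18 column may separate them, but that only helps if you have established their retention times, and the plan scores the ion alone. Accurate mass cannot distinguish them, and their fragment spectra may be similar.

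Neither control addresses this. Reagent blanks contain no food dye, and an amaranth-coloured blend will give the signal in both duplicates. Approved colours could therefore account for the entire positive rate.

Run authentic standards of both isomers, separately and together, and adjust the chromatography until they resolve. Take amaranth, the three reactive dyes and spice spiked with each through the whole procedure. Then rescore the positives by retention time and fragment ratios, confirming by co-injection. Analysing unreduced extracts would also show which products contain the approved dyes, although their presence would not exclude an illegal one.

As it stands, you could conclude only that about one product in ten yields a compound consistent with an aminonaphthalenesulfonic acid. You could not report any of them as containing an illegal reactive dye until the isomer is identified.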